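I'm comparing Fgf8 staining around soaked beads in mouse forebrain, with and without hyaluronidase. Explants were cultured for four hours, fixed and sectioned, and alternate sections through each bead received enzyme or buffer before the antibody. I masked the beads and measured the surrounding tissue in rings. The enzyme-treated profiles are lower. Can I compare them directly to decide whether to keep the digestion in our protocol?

Yes, you can. A single endpoint becomes misleading when living tissues deplete their beads differently, so that the gradients grow from unequal sources. Your enzyme was applied after fixation, and each pair of sections shares one bead and one culture history. Earlier time points would add nothing to this comparison.

Subtract the matching background, calculate the area under each profile, and make a paired comparison with the explant as the unit. A consistent reduction means that digestion lowers detectable Fgf8 in your sections, so drop it unless it improves specificity.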